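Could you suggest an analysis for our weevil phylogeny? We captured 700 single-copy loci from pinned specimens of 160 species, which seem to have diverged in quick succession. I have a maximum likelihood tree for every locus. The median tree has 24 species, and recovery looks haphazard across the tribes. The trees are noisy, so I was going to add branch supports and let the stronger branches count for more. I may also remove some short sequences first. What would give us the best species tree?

With 24 of 160 species, your typical gene is missing 85%, and the gaps are scattered. Hybrid weighted ASTRAL is preferable at 20–60% missing, but at your level it can trail unweighted ASTRAL-III even when gene trees are noisy. The reason is unknown.

Begin by plotting locus presence by tribe to confirm the scatter. Loci restricted to clades would point toward support-weighted ASTRID, although its reliability is uncertain beyond about half missing.

Next, run Asteroid, unweighted ASTER and ASTRAL-III, expecting Asteroid to be the strongest of them. Use your trees as they stand. ASTRAL-III ignores supports, and adding them can impose arbitrary resolutions on identical sequences.

Recount after removing short sequences. Fewer than 16 species per gene puts you past 90% missing, where ASTRAL-III can deteriorate badly. Supplying Asteroid's splits to its search largely repairs this.

Finally, report which clades differ among the runs. The reversal has narrow evidence behind it, so test close calls by simulating genes with your own gaps, re-estimating their trees, and comparing each method's Robinson–Foulds error.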